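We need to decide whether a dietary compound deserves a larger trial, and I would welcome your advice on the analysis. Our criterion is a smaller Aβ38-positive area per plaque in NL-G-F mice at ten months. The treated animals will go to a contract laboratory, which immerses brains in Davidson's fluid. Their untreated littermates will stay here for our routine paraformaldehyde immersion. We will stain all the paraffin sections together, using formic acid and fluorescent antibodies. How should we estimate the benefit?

Change the tissue collection first, so that treated and untreated mice share a fixative. In NL-G-F paraffin sections, paraformaldehyde gives a diffuse Aβ38 halo around the core, and Davidson's gives compact plaques. Under your plan, a useless compound could appear to shrink the deposits. Staining everything together will not undo that, and no statistical adjustment can separate treatment from fixation when the two coincide completely.

Because your criterion depends on the plaque margin, I would get both preparations from every mouse.

1. Collect both groups under one protocol. Perfuse with PBS and divide each brain at the midline.
2. Immerse one half in 4% paraformaldehyde and the other in Bouin's for one day. Davidson's also gives compact outlines in this line, but use the same choice throughout. If you take Bouin's, remember that its picric acid is explosive once dry.
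3. Dehydrate and embed everything alike, and section at 6 µm.
4. Give dewaxed slides four minutes in 98% formic acid. Citrate autoclaving will not get rid of the halo, and it leaves Aβ42 faint after paraformaldehyde and undetectable after Bouin's.
5. Double-label Aβ38 and Aβ42, and stain for N-terminal Aβ as well. Aβ42 alone would conceal the difference between preparations.
6. Image at constant settings and compare edges and Aβ38 signal between each animal's halves.
7. Average the area per plaque for each hemisphere. Then calculate the treated mean minus the untreated mean, separately for each fixative.

It is not known whether the halo or the compact outline better represents the living brain, so neither estimate automatically outranks the other. A reduction seen with only one fixative should be reported as fixative-dependent, and would need independent evidence before you describe it as a change in native plaque size. Base the larger trial only on these within-fixative estimates, and drop the comparison of treated Davidson's tissue with untreated paraformaldehyde tissue.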